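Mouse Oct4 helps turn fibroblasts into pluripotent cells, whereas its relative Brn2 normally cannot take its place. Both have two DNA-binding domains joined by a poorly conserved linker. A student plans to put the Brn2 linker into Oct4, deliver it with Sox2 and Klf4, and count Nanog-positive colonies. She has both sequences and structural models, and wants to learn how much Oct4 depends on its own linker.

Begin with what produces a colony count. It reflects every difference between the chimera and wild type, so it reports on the linker only if the neighboring elements are unchanged.

One neighbor is the basic cluster that opens the homeodomain and helps it bind DNA. Let this cluster have d residues in the donor and r in the recipient. Counting back r residues from its conserved end reaches the start of the recipient's cluster. When d exceeds r, the same count stops inside the donor's. Therefore:

Basic residues imported as "linker" = d − r.

Brn2's cluster is one residue longer than Oct4's, so this cut adds a positive charge beside a DNA-binding element. That may be enough to make a partly active protein look dead, even though the alignment has no gaps and the total length is unchanged.

To import nothing, each parent must be cut at the edge of its own cluster. The procedure follows from that requirement.

1. Locate both domains in the models, and start the swap after the last structurally equivalent residue of the upstream domain.
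2. Mark each parent's full run of arginines and lysines, including any before the formal homeodomain boundary.
3. Align the runs at both ends, with a gap inside Oct4's.
4. Stop the Brn2 segment just before its run, and resume at the first residue of Oct4's. Accept whatever length results.
5. Read both junctions, confirming that the cluster retains Oct4's sequence, length and charge.
6. Build any disputed residue both in and out. A third version with a neutral residue helps separate charge from spacing.
7. Test these alongside wild type at matched expression. Assign to the linker only the loss that persists across versions.

Experimental support is limited to one paralog pair and leaves charge versus spacing unsettled. The last step shows how much the boundary matters for Brn2.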